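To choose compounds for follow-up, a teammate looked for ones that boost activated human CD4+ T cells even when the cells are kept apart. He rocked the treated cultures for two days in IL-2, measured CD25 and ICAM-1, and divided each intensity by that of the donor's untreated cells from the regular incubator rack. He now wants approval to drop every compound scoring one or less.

Hold off on dropping any. Rocking can depress both markers in previously activated cells, and IL-2 does not guarantee protection. A useful compound might raise them from that lower starting point yet still score below one. Repeat with untreated and treated cells in identical rocked and static plates. Measure the baseline shift as log2(untreated rocked/untreated static), expecting a negative number, although experience differs among labs and he must confirm it. Then select compounds by log2(treated rocked/untreated rocked) within donors. If the baseline fell, a weaker response under rocking does not prove contact dependence.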